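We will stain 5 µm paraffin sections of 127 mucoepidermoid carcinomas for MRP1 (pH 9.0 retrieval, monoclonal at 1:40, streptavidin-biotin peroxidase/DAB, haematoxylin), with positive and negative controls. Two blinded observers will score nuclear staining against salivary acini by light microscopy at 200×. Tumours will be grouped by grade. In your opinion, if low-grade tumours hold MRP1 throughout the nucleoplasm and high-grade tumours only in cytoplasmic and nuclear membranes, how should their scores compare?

The main thing I would weigh is whether nuclear membrane staining could pass for nucleoplasmic staining. A 5 µm section often includes the top or bottom of a nucleus, so stained envelope can overlie an empty interior. That error would not cancel between grades, because it mostly inflates your high-grade scores. To erase the difference, though, it would have to make most of those nuclei look filled. The envelope is thin when seen face on and much darker when seen edge on, so you should mostly see rings with pale centres, which are distinguishable from solid brown nuclei at 200×.

The grades also differ in nuclear size and chromatin density. Darker haematoxylin in high-grade tumours could hide faint DAB, and comparison with acini would not correct that. However, there is no nucleoplasmic signal to hide under your premise, and larger nuclei make rings easier to recognise.

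I would expect the low-grade tumours to have clearly higher nuclear scores, with high-grade tumours scoring low, though probably not zero. Agree beforehand that rim-only staining counts as membranous, and check ambiguous nuclei at higher power. The lower score would reflect where MRP1 sits, without necessarily meaning that there is less of it overall.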